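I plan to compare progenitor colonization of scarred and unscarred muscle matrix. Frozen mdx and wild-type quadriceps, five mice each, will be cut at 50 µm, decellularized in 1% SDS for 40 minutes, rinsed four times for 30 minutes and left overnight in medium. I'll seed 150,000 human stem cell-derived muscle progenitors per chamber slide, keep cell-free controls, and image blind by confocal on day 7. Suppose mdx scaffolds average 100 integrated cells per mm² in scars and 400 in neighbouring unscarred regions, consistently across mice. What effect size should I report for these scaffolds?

SDS removes cells while leaving the collagen-rich matrix largely in place, so scars and neighbouring regions remain side by side. Both receive the same freezing, detergent, rinses and cell suspension, making each section its own paired comparison. Cell-free controls check for residual nuclei that could be mistaken for progenitors.

Processed matrix could behave differently from living muscle, but that would matter for a claim about engraftment in animals. The quantity wanted here is colonization of these scaffolds, which the counts measure directly.

Report a scarred-to-unscarred density ratio of 0.25, meaning 75% fewer integrated cells in scars at day 7. The absolute difference is 300 cells per mm² (100 versus 400). Calculate the ratio for each mdx mouse, then give the geometric mean and a 95% confidence interval from the log ratios, with n = 5 mice. Show the five pairs, and present wild-type density as a separate reference. In these decellularized mdx scaffolds, scars support one quarter of the progenitor density of adjacent unscarred matrix.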